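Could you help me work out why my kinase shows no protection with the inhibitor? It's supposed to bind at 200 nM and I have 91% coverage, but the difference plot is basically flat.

My first suspect is low occupancy after dilution into D2O. With a 200 nM Kd, 1 µM kinase and 1 µM inhibitor give only about 64% binding. Preincubate for 30 minutes and keep 10 to 20 µM inhibitor in the labeling reaction, solubility permitting, with matched 1% DMSO.

If you were already saturating, check that your coverage includes the hinge and glycine-rich loop, then extend labeling from about 10 seconds to several hours, since protection may fall outside your window.

Otherwise, this prep may not bind, particularly if the 200 nM came from another construct or phosphorylation state. A thermal shift with fresh inhibitor and a known binder is the quickest check. If only the known binder shifts it, measure affinity directly before repeating HDX.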